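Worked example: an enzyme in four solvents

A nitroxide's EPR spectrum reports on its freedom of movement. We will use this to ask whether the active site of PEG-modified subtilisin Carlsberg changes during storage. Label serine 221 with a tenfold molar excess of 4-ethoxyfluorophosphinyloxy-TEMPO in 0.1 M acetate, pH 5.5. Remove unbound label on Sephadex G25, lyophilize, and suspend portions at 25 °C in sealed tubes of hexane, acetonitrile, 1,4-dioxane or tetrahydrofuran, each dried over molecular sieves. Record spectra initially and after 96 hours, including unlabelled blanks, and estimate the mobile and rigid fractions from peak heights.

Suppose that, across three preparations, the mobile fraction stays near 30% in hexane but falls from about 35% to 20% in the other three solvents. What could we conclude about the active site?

The label is attached through a phosphorus ester, and we are leaving it for four days. If some came off, it would tumble freely and give three sharp lines. Because narrow lines are tall, even a little free nitroxide could noticeably inflate a mobile fraction estimated from peak heights.

Could that explain these results? Detachment would make the mobile fraction rise, and ours falls from 35% to 20%. It would also need a nucleophile, usually water, to cleave an adduct that is slow to hydrolyse even in aqueous solution. Here the solvents are dried, the tubes are sealed and the temperature is only 25 °C. Gel filtration has removed the original excess label, and the steady value in hexane gives no hint of spontaneous release. Any slight detachment in the other solvents would make us underestimate the fall, so we can take the change as a property of the bound probe.

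That probe sits on the catalytic serine and reports on its immediate surroundings. The mobile component represents labels with room to reorient, and the rigid component represents labels held more tightly by the protein. Over 96 hours in acetonitrile, dioxane or tetrahydrofuran, the balance shifts toward the restricted state, with the mobile share dropping by about 15 percentage points, or roughly two fifths of its starting value. Peak heights make these figures comparative indices rather than exact counts of molecules, which is sufficient for following the same sample over time.

We can conclude that the active-site environment changes during storage in the three more polar solvents, restricting the label's motion, while it shows no detectable change in hexane. This is consistent with polar solvents drawing bound water away from the enzyme or subtly rearranging the site, although the spectra do not choose between those mechanisms.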